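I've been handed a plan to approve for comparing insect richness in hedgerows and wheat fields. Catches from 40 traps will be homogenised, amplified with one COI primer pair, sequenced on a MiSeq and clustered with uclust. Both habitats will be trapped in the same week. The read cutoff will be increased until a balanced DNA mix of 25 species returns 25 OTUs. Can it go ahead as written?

Season is the first thing anyone would query, but simultaneous trapping takes care of that. What bothers me is that a standard with no minor components will set the pass mark for samples with many.

Whenever a test is shaped around well-behaved examples, true cases of another sort fail it together. Protein researchers meet this when they require an amyloid to fall apart on boiling, as familiar ones do, and so overlook the most heat-resistant.

Our well-behaved examples are the 25 balanced species. A lone midge among large flies may supply very few reads, and could vanish at a cutoff that leaves the mix intact. If hedgerows shelter more such insects, we'd understate their advantage. I'm extrapolating from bacterial 16S work, so this remains a suspicion until we see what the catches lose.

I'll ask for a revision: we shouldn't push the cutoff up just to obtain 25. We'll start gently, removing OTUs with one or two reads and trying the 16S default of 0.005% of all reads. Then we'll compare several cutoffs on the catches, blind to habitat, checking whether the discarded sequences match plausible local insects. If the mix remains several times too rich, we'll examine its extras for mosaics and cross-contamination, and rerun with UPARSE or a denoiser, which in 16S data usually leave far fewer artefacts than uclust.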